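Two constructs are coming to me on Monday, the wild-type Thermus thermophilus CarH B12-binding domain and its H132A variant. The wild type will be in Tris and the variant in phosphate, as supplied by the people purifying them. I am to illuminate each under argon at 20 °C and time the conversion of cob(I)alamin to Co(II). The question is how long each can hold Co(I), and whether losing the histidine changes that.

If I run these as supplied, I will be changing the buffer along with the residue. Both constructs lose Co(I) faster in Tris than in phosphate, even without oxygen. The wild type would be fully Co(II) after an hour or so, and I might credit the mutation with an advantage that came from the variant's buffer. Repeating the runs would just repeat that mistake.

They need a common buffer, and since we want to know how long Co(I) can be held, it should be phosphate. There is no need to retest that choice for these two proteins. Working in the dark, I will exchange both thoroughly into one bottle of 50 mM sodium phosphate and 100 mM NaCl at pH 7.5. That exact composition is only a first guess.

I will degas and illuminate them identically, then watch 388 nm fall and 475 nm rise in replicate sealed cuvettes. Both will still decay. I will record the buffer composition, pH and temperature, and judge the histidine's role from the two phosphate half-lives.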